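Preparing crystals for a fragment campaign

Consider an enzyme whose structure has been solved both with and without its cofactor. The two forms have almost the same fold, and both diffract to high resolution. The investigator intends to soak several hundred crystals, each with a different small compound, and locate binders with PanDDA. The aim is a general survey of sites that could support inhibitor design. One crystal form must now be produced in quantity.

Although the empty enzyme offers an extra pocket, the cofactor-bound form is the better default. PanDDA detects deviations from average density, so loops left mobile by an absent cofactor can overwhelm it with false events, even at high resolution. Unless the cofactor pocket is itself the target, co-crystallize with free cofactor above 19 times its dissociation constant, which gives over 95% occupancy. For NAD, 5 mM is a reasonable start. Because the benefit has not been widely tested, verify that solvent-only crystals give a quiet background before committing the library.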